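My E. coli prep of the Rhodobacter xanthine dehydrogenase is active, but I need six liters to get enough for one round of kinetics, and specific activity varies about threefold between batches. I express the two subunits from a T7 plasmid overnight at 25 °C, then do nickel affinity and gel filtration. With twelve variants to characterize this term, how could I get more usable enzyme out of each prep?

I'd coexpress XdhC first. It helps sulfurate and insert the molybdenum cofactor, so making only XdhA and XdhB tends to give a variable, largely inactive population that your columns won't separate from good enzyme.

1. Express xdhABC together, or supply xdhC on a compatible plasmid so your variant constructs stay usable.
2. Switch to E. coli TP1000, a mobAB mutant that accumulates the cofactor form you need. It lacks T7 polymerase, so use a trc or tac vector. If you keep your current strain, induce gently so cofactor supply keeps up.
3. Start with 1 mM sodium molybdate and about 20 µM IPTG, growing for around 24 hours at 30 °C with modest aeration.
4. Measure the active fraction of each prep by comparing anaerobic flavin bleaching near 450 nm by xanthine with full reduction by dithionite. For slow variants, also measure molybdenum by ICP-MS, so poor loading isn't mistaken for poor catalysis.

Compare conditions with wild type in 100 mL cultures, following urate formation at 295 nm after a small nickel purification, and choose by total units and specific activity. If loading still varies, folate affinity chromatography can enrich the functional enzyme.

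Running kinetics in UV-transparent microplates will also cut enzyme use about fivefold compared with 1 mL cuvettes, and flash-frozen single-use aliquots will stretch each prep.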